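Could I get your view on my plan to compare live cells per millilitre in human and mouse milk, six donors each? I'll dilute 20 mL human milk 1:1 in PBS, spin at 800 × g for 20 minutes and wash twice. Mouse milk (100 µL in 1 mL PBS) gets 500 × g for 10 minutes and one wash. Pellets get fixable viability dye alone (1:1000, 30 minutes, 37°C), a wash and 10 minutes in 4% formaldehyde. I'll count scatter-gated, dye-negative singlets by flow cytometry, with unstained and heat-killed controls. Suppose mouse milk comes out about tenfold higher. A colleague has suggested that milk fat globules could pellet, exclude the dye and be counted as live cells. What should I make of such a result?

I start with what earns an event the label "live" here: it has cell-like scatter and takes up little amine-reactive dye. Nothing requires it to have a nucleus, so any suitably sized particle with an intact membrane or little accessible protein qualifies.

My first objection to your colleague would be that fat floats, and most globules will indeed leave with the cream. But some carry crescents of cytoplasm that make them denser, milk also contains membrane-bound cytoplasmic fragments, and some cream is carried over during aspiration. These particles overlap cells in size and scatter. Roughly, milk contains billions of globules per millilitre, against tens to hundreds of thousands of cells in mature human milk. Even if only one globule in ten thousand reached the gate, they could rival the cells. The controls would not expose this, because unstained samples only set the background, and heating can make membrane-bound fragments dye-positive too.

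Could that produce a tenfold difference? I think it could, because the contamination is unlikely to be equal. Mouse milk has roughly five or more times the fat content, gets one fewer wash, and gives a tiny pellet that is hard to separate cleanly. The different spins also recover different fractions of both cells and fragments. That alone might shift counts severalfold, in a direction I cannot confidently predict.

I would therefore read the result as tenfold more dye-negative particles, with many, quite possibly most, lacking a nucleus. It would not establish that mouse milk has more live cells. I would add a membrane-permeant DNA stain such as DRAQ5 or Hoechst, count only viability-dye-negative events with a full nuclear DNA signal, and check that gate by imaging. I would also match the processing, estimate recovery with spiked labelled cells, and use counting beads to calculate cells per millilitre.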